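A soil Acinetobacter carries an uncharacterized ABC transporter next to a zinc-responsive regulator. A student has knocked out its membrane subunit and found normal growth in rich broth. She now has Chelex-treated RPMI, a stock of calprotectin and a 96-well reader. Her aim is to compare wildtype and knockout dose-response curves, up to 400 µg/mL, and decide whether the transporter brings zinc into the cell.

Use 25 µM final manganese and no added zinc for the principal curves, keeping calcium, magnesium and iron supplied. The reason follows from what limits optical density.

As an approximation, growth is G = min(Z, M), where Z and M are the growth that the zinc and manganese supplies would each permit. A zinc-transporter knockout lowers Z, whereas calprotectin lowers both terms. The visible difference is therefore:

Difference = min(Z_wildtype, M) − min(Z_knockout, M).

If both metals are kept scarce, M can drop below both Z values. The difference becomes M − M = 0, however important the transporter is. Recovering the full difference requires raising M above Z_wildtype.

Each heterodimer binds one manganese, and its micromolar concentration is µg/mL divided by 24. The top dose thus holds 400/24, or about 17 µM, which 25 µM exceeds.

Normalize growth at 10–12 hours to each strain's protein-free wells in matching medium. Run neither-metal, zinc-only and both-metal controls, using 25 µM zinc. Zinc rescue alone proves little, because zinc also fills the manganese site. Experience varies among laboratories, so verify doses, timing and manganese tolerance with this isolate.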